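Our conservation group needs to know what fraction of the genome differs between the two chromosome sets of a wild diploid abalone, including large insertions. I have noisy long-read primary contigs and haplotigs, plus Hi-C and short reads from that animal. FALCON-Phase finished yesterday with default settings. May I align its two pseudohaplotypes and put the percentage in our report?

That percentage would probably understate the divergence. Default placement removes unaligned haplotig ends, potentially tens of megabases of the very sequence you want to count, and pseudohaplotypes fill uncovered regions with identical primary sequence.

Alter the placement script to give each placed haplotig a start of zero and an end equal to its length, using the alignment only for location. Redo mincing, Hi-C mapping and phasing. With Merqury, verify that both phases together lack scarcely more heterozygous k-mers than the input did. Then calculate divergence from unzip-style haplotigs aligned against the phased primary.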